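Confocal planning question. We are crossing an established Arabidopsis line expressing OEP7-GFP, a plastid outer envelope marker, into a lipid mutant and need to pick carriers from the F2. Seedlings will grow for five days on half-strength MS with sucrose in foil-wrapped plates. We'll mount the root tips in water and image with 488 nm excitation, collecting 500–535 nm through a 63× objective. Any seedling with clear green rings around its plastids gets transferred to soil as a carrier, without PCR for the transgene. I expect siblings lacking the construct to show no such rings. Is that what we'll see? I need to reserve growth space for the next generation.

A ring around a plastid is what OEP7-GFP should give, and a seedling without the construct should have none. For that to fail, something native would have to emit green light specifically at the plastid rim.

Dark growth makes me think first of protochlorophyllide, but it emits in the red, well outside 500 to 535 nm, as does chlorophyll. Carotenoids in etioplasts could contribute weak green signal, but that is mainly a concern in cotyledons, and you are imaging root tips. Flavins and wall phenolics can give green background, though I would expect diffuse signal, small puncta or cell outlines from them.

The best candidate for a false ring is the starch-filled amyloplast of the columella, especially on sucrose. Starch grains have refractile edges, and dim cytoplasm around a dark grain could suggest a halo. However, starch is not appreciably fluorescent, your detection window should reject reflected 488 nm light, and a confocal section at 63× should distinguish a faint halo from a crisp envelope. Live mounting in water also avoids fixation fluorescence. Nothing you describe suggests that the lipid mutation would put a fluorophore in that membrane.

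Errors in the other direction seem more plausible, since silencing or weak expression could hide a true carrier. That would cost you a few usable seedlings without putting noncarriers into soil.

I am confident that siblings lacking the construct will show no clear rings, so go ahead and select by imaging without transgene PCR. For a single insertion, reserve space on the basis that about three quarters of the F2 will be carriers, a third of them homozygous for the marker. If the lipid mutation is unlinked and does not reduce transmission or survival, about three in sixteen of all seedlings will be both carriers and homozygous mutants.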